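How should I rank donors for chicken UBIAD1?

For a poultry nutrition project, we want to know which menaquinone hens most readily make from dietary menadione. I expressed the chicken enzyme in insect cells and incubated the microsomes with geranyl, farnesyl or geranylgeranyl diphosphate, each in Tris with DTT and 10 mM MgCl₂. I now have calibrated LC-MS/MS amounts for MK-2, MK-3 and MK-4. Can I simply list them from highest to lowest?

That ranking could understate MK-4 and flatter the shorter products. With human UBIAD1 microsomes, added magnesium suppresses the geranylgeranyl reaction but boosts the geranyl and farnesyl reactions up to 30 mM. Even the human findings are mixed, so test whether chicken follows suit. Run each donor at 0, 0.1, 1, 10 and 30 mM added MgCl₂, keeping the supplement only where it helps, and find your enzyme's pH optimum too. Then rank the donors both in one buffer and under their own best conditions, giving the magnesium concentration for each.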